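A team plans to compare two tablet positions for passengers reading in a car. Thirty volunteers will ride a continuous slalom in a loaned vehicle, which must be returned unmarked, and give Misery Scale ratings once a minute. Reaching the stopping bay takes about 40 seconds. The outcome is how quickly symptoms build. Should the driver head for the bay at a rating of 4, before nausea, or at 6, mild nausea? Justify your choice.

Both rules put a delay between a warning and relief, and the later rule trusts the remaining grades to cover it. An ordinal scale cannot support that trust, because it specifies a sequence and leaves the pace open.

Here a change could go unreported for a minute, followed by 40 seconds of driving. If the passage from 6 to vomiting at 10 is quicker than that, the team risks a distressed passenger and a stained car for a little more data.

It can be much quicker under laboratory fore-aft oscillation without vision, where roughly a quarter of repeatedly exposed people retch or vomit within 30 seconds of reaching 6. The reason is unknown, and a slalom with reading may give a different rate, but mild nausea cannot be assumed to leave time to park.

The team should choose 4, since avoiding vomiting matters and early symptoms still show how fast sickness builds. Passengers should speak up at every change, and the driver should stop weaving at the first rating of 4 or higher, however stable things seem. This threshold has not been validated, so it should be piloted in a washable vehicle, with bags available and ratings continuing after parking. Any retching there is a reason to lower it.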